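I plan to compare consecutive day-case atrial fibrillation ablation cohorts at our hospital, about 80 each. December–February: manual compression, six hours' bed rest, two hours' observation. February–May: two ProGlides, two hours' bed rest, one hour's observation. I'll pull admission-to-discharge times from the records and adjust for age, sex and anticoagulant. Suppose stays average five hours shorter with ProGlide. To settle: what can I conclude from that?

Admission-to-discharge time includes waiting before the procedure, which could drift between periods. To explain this result, though, average waiting would have to fall by hours within the same day-case service, and nothing suggests such a change. The protocols already predict the gap: eight hours of bed rest and observation against three leaves exactly five. Ordinary scheduling variation might nudge the estimate, but would not overturn it.

I can reasonably conclude that the ProGlide pathway, comprising closure with shorter bed rest and observation, cuts stay by about five hours at our hospital. I'll report the adjusted difference and its confidence interval as a before-and-after comparison of the two pathways.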